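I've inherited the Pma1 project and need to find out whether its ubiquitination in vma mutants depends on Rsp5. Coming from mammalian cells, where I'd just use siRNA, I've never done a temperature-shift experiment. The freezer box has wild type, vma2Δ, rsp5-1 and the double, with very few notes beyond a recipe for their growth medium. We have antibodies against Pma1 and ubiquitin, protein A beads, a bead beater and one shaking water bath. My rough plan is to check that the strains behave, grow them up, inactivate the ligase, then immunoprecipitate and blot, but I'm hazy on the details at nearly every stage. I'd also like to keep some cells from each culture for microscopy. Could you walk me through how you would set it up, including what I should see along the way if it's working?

I'd compare all four strains at 25°C and after two hours at 37°C. First spot dilutions on unbuffered and pH 5 YPD at both temperatures, and check that vma2Δ strains fail at pH 7.5. At 37°C, rsp5-1 alone should fail on unbuffered plates but grow at pH 5, where the double grows very poorly. That medium suppresses the single mutant's growth defect without necessarily restoring ubiquitination, so judge inactivation by the blot. Test your inherited medium too, since it may be buffered, and sorbitol can also rescue rsp5-1 growth.

Grow in pH 5 YPD at 25°C to an OD600 of 0.5, starting the slow double early. Harvest half, then return the rest to the bath once it reaches 37°C. At each harvest, fix some cells in formaldehyde for Pma1 immunofluorescence and freeze 20 OD units.

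Bead beat cold with protease inhibitors and 10 mM fresh N-ethylmaleimide to preserve ubiquitination. Solubilise in 1% SDS, dilute tenfold into 1% Triton buffer, clear, and immunoprecipitate Pma1, including a control without antibody. Elute at 37°C, since boiling aggregates Pma1, and blot for both ubiquitin and Pma1.

Expect Pma1 near 100 kDa, with more ubiquitin signal at or above it in vma2Δ, plus internal staining. Less ubiquitin per Pma1 in the double than in equally heated vma2Δ supports Rsp5 dependence, and may show even at 25°C. Confirm by restoring RSP5 on a plasmid.

If the signal persists, it may predate the shift. Shift wild type and rsp5-1 first, then inhibit the V-ATPase with 1 to 2 µM concanamycin A for 30 minutes.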